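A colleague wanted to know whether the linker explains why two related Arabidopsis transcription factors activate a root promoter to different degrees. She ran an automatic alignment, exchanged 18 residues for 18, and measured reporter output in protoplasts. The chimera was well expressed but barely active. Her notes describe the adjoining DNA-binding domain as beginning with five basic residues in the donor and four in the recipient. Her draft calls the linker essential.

That conclusion is premature. A gapless alignment anchored in the domain pushes the donor's first basic residue into the linker, so this chimera probably changes the cluster too. One extra residue there may make a partial defect look complete.

Align the clusters at both ends, with a gap inside the shorter one. Stop the donor segment just before its cluster and resume with the recipient's entire cluster, even if the protein gets shorter. Evidence for such effects is narrow, so assay both designs beside wild type at matched expression. Attribute only their shared defect to the linker.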